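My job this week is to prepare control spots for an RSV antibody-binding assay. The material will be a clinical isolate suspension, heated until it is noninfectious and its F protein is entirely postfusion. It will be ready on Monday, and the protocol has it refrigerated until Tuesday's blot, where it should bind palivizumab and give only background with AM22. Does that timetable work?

A clinical isolate spending a day in the fridge makes me stop and think. When a cold-sensitive RSV isolate sits that long in suspension at 4 °C, essentially all its infectivity and more than half its prefusion F signal disappear. If I needed either property from such a virus, I would shorten the wait or hold it at 20 °C.

But this sample will already have been heated to complete conversion. F refolds in one direction only, so there will be no prefusion protein left to lose, and none will come back overnight. There will be no infectivity to protect either, which makes any other effect of cold on viral entry irrelevant.

What I need on Tuesday is F that palivizumab recognizes. That antibody binds the postfusion form too, and the total F signal is unchanged by a day of refrigeration. Background with AM22 is exactly what this control is meant to give.

I'll put the tube at 4 °C on Monday and spot it on Tuesday as written.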